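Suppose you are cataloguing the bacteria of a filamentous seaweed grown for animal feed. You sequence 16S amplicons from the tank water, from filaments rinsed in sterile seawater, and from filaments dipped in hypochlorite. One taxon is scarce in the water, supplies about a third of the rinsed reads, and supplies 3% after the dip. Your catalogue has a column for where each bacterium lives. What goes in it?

Write "closely associated, location unresolved," and give both percentages. I know "surface" is tempting, but a bacterium living inside algal cells can fall just as far. Bleach may damage DNA within the host, or an internal resident may have a plentiful extracellular stage that the dip destroys. Evidence for this is thin, and seaweeds may behave differently, so look for yourself. Use a taxon-specific fluorescent probe with an antisense control, and inspect confocal stacks from the side to see whether the signal lies within the cells or on their walls.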